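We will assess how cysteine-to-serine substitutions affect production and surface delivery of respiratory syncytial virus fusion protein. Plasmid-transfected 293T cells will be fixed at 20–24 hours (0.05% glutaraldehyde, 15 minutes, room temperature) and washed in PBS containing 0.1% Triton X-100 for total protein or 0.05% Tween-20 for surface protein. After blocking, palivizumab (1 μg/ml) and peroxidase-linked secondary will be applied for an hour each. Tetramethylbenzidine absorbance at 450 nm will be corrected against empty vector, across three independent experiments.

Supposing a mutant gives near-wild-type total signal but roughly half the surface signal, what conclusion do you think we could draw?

Light glutaraldehyde fixation holds cells in place while leaving their membranes largely closed to antibodies. Triton X-100 opens those membranes, letting palivizumab reach internal and surface F protein, whereas dilute Tween-20 is much milder and leaves mainly surface protein accessible.

Tween could admit a little antibody into fixed cells. However, mutant and wild type receive the same washes and have similar totals, so detecting some internal protein would narrow the gap between them and would not create a twofold deficit. Likewise, poor transfection or a generally damaged palivizumab epitope would lower the total signal too.

Provided the absorbances are in the linear range and the pattern holds across the three experiments, you can conclude that the mutant accumulates in roughly normal amounts, but only about half as much is displayed at the surface at 20–24 hours. That cysteine is dispensable for production but contributes to efficient surface expression, most likely by supporting the folding needed for export from the endoplasmic reticulum.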